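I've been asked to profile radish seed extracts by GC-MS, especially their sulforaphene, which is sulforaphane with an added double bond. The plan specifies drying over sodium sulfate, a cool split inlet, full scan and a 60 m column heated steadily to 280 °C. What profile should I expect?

I notice that a reactive compound gets prolonged heating before anything identifies it. Such treatment can break bonds that everyone assumes will survive, leaving believable products. Hot thiolate, meant to remove methyl groups from certain two-sulfur compounds, can remove a sulfur as well, giving a ring easily mistaken for the desired product by NMR.

My reaction vessel would be the column. I suspect that sulforaphene will be underrepresented, and that I could credit the seeds with compounds made by the oven. That needs testing, since the double bond may change the chemistry.

Sulforaphane itself decomposes during its minutes in a hot column, leaving a broad hump just ahead of its peak that is missed by checking the product's normal position. I'll borrow its remedy and hold at 150 °C until elution ends, with a 225 °C inlet, a 20:1 split and a 280 °C transfer line. I'll run pure sulforaphene under both oven programs and inspect the entire baseline. If I'm right, the hold should reduce any hump and raise the response relative to an internal standard.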